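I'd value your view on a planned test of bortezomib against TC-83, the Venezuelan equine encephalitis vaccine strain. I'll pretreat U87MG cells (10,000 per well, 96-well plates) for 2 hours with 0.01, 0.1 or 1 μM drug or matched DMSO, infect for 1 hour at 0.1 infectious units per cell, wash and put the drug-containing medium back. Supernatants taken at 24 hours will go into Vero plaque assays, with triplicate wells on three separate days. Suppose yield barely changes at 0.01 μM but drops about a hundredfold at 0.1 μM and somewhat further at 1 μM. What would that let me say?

The main thing bortezomib does besides affecting the virus is stress the host. At 0.1 µM it should strongly inhibit the proteasome, and your cells see it for about 26 hours, so some arrest and apoptosis are plausible. For cell loss alone to explain a hundredfold drop, however, you would need to lose something approaching 99 percent of the productive cells, and early, since TC-83 releases progeny within hours. Bortezomib killing generally develops over one to three days. As a rough expectation, most U87MG cells should still be alive at harvest, and even losing half would explain only about twofold, or a few-fold compounded over successive rounds. Loosely attached cells lost in the wash would contribute similarly little. Toxicity is a more credible explanation for the smaller additional drop at 1 µM. Living cells can also become poorer hosts through stress-induced slowing of translation, which this design cannot distinguish from a specific viral need for the proteasome.

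The drug also travels with the supernatant onto your Vero cells. With typical alphavirus yields, even the suppressed samples should be counted at a thousandfold dilution or more, leaving at most 1 nM before the overlay dilutes it further. That is below the dose that barely affected yield, so carryover is unlikely to matter unless you count nearly undiluted samples. DMSO and washing are matched between groups.

You could say that bortezomib reduces infectious TC-83 yield from U87MG cells dose-dependently, by about two logs at 0.1 µM, and that cell death is unlikely to explain most of that drop. Before calling the dose non-toxic or quoting a selectivity index, measure viability in uninfected wells given the same exposure and washes. The result would not identify the affected stage of infection or establish activity against virulent strains.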